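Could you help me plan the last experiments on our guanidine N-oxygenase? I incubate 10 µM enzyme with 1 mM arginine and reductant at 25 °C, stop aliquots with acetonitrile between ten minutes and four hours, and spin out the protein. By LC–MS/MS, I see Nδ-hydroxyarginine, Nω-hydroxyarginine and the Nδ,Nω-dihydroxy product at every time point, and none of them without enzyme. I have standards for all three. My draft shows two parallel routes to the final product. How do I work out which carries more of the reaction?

First find out whether there are two routes. Your final product can revert to monohydroxyarginine on its own. If it loses the hydroxyl that was installed first, you get an isomer that looks like a second intermediate, and you underestimate double hydroxylation too. Your blank cannot reveal this, since it never contains the dihydroxy compound. Steps 3 and 4 below matter most.

1. Repeat the time course with some earlier points. Add an internal standard, and inject each supernatant after the same short delay.
2. Use your standards to calibrate responses and verify fragments specific to each isomer, because the two may coelute.
3. Keep those very supernatants capped on the bench. Run them again later that day, the next day and a week later.
4. Normalize to the internal standard to remove drift and evaporation, then see what increases as the dihydroxy compound declines. With the enzyme gone, that increase must be nonenzymatic.
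5. Ask whether the process is fast enough to matter, since loss over a week says little about four hours. Fit the dihydroxy concentration to D(t) = D₀exp(−kt), assuming first-order decay. For each isomer, divide its gain by the loss of D to get f. Multiply f by k and by the area under the D curve during incubation and handling. Compare that estimate with the fresh measurement. A clear surplus suggests another source, though decay in buffer may differ from decay after quenching.
6. Give the enzyme each monohydroxy isomer separately and see which is converted. Check your earliest points as well, where a breakdown product should trail D.

If Nδ leads and decay accounts for Nω, draw arginine → Nδ-hydroxyarginine → dihydroxyarginine, followed by a dashed arrow to Nω marked "proposed nonenzymatic breakdown." Precedent for that scheme is slim, and some enzymes do attack Nω directly, so restore the second route if you find independent evidence for it.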